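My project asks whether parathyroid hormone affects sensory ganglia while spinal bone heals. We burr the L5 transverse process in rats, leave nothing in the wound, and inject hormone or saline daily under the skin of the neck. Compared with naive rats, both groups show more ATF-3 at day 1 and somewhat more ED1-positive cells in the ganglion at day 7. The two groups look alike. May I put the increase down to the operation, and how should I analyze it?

Yes, that reading fits your design. It becomes unsafe when both groups have a carrier, such as buffer-soaked collagen, placed beside the spine. Such material can add macrophages to nearby ganglia without adding to the ATF-3 signal, so its effect is easily mistaken for surgical damage. Your wounds contain no material and your injections are far from the site, which means the saline rats already serve as the surgical control.

Go ahead with the standard analysis. Have someone blind to treatment count ED1-positive cells per area, and average the sections to obtain one value for each animal. Subtract the naive mean from the saline mean to estimate the response to surgery. Then subtract the saline mean from the hormone mean to estimate the treatment effect. Give confidence intervals, and handle the percentage of ATF-3-positive neurons in the same way.

If the numbers bear out your impression, write that surgery induced neuronal injury and macrophage accumulation, with no detectable change from the hormone. You need no further group for that conclusion.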